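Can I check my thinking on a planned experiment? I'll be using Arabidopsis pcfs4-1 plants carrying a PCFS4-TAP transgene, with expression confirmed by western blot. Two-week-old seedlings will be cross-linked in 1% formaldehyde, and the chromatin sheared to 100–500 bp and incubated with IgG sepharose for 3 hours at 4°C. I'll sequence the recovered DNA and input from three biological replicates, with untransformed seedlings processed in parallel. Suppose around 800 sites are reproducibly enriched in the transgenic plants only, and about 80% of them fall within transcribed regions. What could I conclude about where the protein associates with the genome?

Let's start with what the comparisons remove. Input accounts for uneven shearing and sequencing, while untransformed seedlings reveal chromatin that sticks to IgG sepharose regardless of the tag. With enrichment only in the transgenic plants across three replicates, we have good evidence that recovery of these sites depends on PCFS4-TAP.

Now we ask whether the tag could have spoiled the protein, since a western shows expression but not function. To overturn the map, the fusion would have to be redirected to hundreds of reproducible wrong locations. A misfolded or poorly interacting fusion would more likely lose signal, and TAP tags are commonly tolerated. We also have no normal PCFS4 competing for partners, and a mostly genic pattern fits a Pcf11-related factor that works with RNA polymerase II in 3′-end processing. Wholesale mistargeting therefore seems unlikely. Since pcfs4-1 flowers late, we can get easy supporting evidence by noting whether the transgene restores flowering time.

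Then we should size up the 80%. Arabidopsis has a compact genome, with roughly half to two thirds lying within genes, depending on annotation. That makes 80% a real but moderate preference, best reported against matched random intervals. Very highly transcribed genes can also attract nonspecific ChIP signal, but this would change our reading only if the peaks were largely weak ones confined to those genes, which we can see in the same data.

We can conclude that tagged PCFS4 associates reproducibly with about 800 sites in these seedlings, predominantly within transcribed regions, consistent with a co-transcriptional role. Because formaldehyde captures indirect contacts, the association may run through polymerase or nascent RNA, and we should not claim direct DNA binding or regulation of those genes. Plotting the peaks relative to transcription starts and poly(A) sites is the natural next step.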